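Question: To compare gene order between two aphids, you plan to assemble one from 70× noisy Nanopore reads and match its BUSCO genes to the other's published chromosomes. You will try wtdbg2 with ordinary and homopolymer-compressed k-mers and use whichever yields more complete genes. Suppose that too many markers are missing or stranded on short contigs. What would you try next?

Model answer: The plan uses just one of two attempts made by different rules. Changing the rules can move failures around as well as change their number, so second place may succeed exactly where first place fails. Here the seeds probably expose different read overlaps, and ignoring one run could leave me with fewer markers and shorter conserved blocks than the reads support.

The runs can differ in their genes and their breaks, allowing a merge to outdo both, although this isn't assured. I would therefore compare BUSCO identifiers and align the drafts. If the rejected one supplies genes or bridges, I would apply quickmerge, with the more complete draft as query, `-ml 10000`, and `-l` near the other's N50. At matched polishing, I would require gains in completeness and contiguity without excess size or duplication. Because false joins mimic rearrangements, I would check new junctions against long reads or Hi-C before interpreting gene order.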